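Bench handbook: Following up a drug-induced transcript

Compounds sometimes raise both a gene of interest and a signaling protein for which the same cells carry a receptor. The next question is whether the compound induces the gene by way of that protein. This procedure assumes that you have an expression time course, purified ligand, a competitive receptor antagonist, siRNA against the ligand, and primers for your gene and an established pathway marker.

Set the antagonist dose using the gene you intend to draw conclusions about. One receptor can saturate different genes at very different ligand levels, so a large fall in the marker can coexist with full induction of your gene. Steps 3 and 4 matter most.

1. **Build ligand dose-response curves for both transcripts.** Use the intended time point and dilute until your gene is at baseline, even below 1 pg/ml. A sensitive gene may need so little ligand that low secretion rules nothing out.

2. **Calculate the blockade required.** Antagonist at concentration B, with dissociation constant K, makes ligand concentration L act like L/(1 + B/K). Aim for the bottom of your gene's curve. A thousandfold reduction, for example, takes B near 1,000 times K. Reading the inhibited marker off its own curve gives an empirical estimate of what remains.

3. **Titrate the antagonist on your gene.** Challenge with enough ligand to induce it fully and cover likely endogenous exposure. Accept a concentration only if expression returns close to baseline without toxicity, since the calculation is just a starting point.

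4. **Run six conditions together.** Test vehicle, compound and ligand, each alone and with antagonist. The ligand wells establish that your gene could be blocked that day.

5. **Cross-check with siRNA.** Assay ligand protein in both lysate and medium, because leftover protein can keep a sensitive gene saturated. If only knockdown reduces induction, consider incomplete receptor blockade, intracellular ligand action or off-target effects.

6. **Match the claim to the control.** With blockade of your gene verified, an unchanged compound response supports independence from this receptor in your conditions. If that control failed or was omitted, write: "Induction persisted with antagonist, but adequate blockade was not established, so the ligand may still contribute." This keeps a possible false negative from becoming a conclusion.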